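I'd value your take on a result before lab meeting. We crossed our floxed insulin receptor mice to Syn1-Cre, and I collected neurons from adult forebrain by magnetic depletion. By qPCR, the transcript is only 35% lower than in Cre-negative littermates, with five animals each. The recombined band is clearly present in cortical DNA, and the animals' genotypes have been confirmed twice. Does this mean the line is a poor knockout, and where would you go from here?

Not necessarily. My best bet is that recombined neurons are being diluted by cells with an intact gene. Syn1-Cre is mosaic in the forebrain, and magnetic depletion collects anything left unlabeled, sometimes including many endothelial cells or oligodendrocytes, which also express Insr. The recombined band shows that deletion occurs, but not in how many cells.

First, check your primers. The common floxed allele removes exon 4, and the resulting transcript may persist, so an assay elsewhere can underestimate deletion. Rerun your cDNA with one primer inside the floxed exon. On the same plate, measure Snap25, Aqp4, Mbp, Cx3cr1 and Cldn5, ideally against unsorted tissue, since purity varies between labs and yours may be fine. If endothelium persists with Miltenyi's cocktail, try adding 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads. For oligodendrocytes, try anti-O4 depletion beforehand. Recheck the markers and Insr to see whether it helped.

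If the reduction stays modest, look in sections using an exon-specific BaseScope probe with a neuronal marker. A mixture of negative and normal neurons would establish mosaicism and show which regions are usable. A receptor beta subunit blot adds protein evidence, though it suffers from the same dilution. If deletion really is poor in your region, consider Camk2a-Cre for excitatory forebrain neurons or local AAV-hSyn-Cre.

Also check tail DNA for the recombined band, including controls, and pass Cre through females, because Syn1-Cre can recombine in the male germline.

At lab meeting, I'd say that recombination is confirmed and efficiency per neuron is still to be measured.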